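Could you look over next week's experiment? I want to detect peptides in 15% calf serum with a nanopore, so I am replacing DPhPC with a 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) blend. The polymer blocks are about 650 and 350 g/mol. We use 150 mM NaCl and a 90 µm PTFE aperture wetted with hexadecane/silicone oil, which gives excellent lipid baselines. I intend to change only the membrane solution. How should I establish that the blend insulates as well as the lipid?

Make one more change, and drop the silicone oil from both groups. Your blend is reported to leak with it but seal with hexadecane alone. DPhPC tolerates both pretreatments, so your excellent baselines cannot vouch for the hybrid.

Set up a fresh film in a chamber free of silicone residue. Put a drop of 4% v/v hexadecane in pentane on the aperture and wait about two minutes. Add buffer, spread the blend at 5 mg/mL in pentane, and lower and raise the liquid past the opening. Leave it for five to ten minutes. Prepare the lipid controls likewise.

For several independent membranes of each kind, confirm bilayer capacitance and obtain G = [I(V) − I(0)]/V. Aim for less than 10 pA above offset at 100 mV.

The warning about silicone oil is only qualitative. You can verify it by running both compositions with your old pretreatment in a separate chamber.

Finally, remeasure the open-pore conductance before adding serum, since hybrids can favor a smaller form of a pore that has several oligomeric sizes.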